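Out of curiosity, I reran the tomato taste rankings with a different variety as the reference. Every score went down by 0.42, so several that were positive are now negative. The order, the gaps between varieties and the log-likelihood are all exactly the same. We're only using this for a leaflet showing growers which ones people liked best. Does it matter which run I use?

No, it doesn't matter, so use whichever run you like. Rankings only tell you how varieties compare with each other, and the model sets one variety to zero to have somewhere to measure from. Your new reference scored 0.42 above the old one, so everything moved down by that amount. The identical order, gaps and log-likelihood confirm that it is the same fit.

A negative score just means that a variety was liked less than the reference. Growers could easily read it as "tastes bad", though, so I would leave the raw scores off the leaflet and list the varieties from most to least preferred, with a line saying how many people tasted them, where and when. If you want a number or a bar chart, use each variety's estimated chance of being preferred to one that growers already know. That comes out the same from either run.

You may notice that the standard errors and p-values changed, which is also normal, because they now describe comparisons with a different variety. Where the leaders are too close to separate, present them together as "top favourites", so that growers feel free to choose among them on yield, disease resistance or seed price.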